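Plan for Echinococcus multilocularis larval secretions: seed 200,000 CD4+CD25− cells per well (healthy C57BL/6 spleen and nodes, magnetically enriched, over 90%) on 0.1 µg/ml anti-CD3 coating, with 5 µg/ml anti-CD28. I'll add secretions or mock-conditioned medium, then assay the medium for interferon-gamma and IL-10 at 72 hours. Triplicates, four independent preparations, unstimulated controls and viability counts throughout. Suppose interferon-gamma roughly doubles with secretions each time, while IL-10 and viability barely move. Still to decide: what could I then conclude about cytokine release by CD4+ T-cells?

The medium pools everything released in the well, so I first wonder about the CD4-negative remainder, up to 20,000 cells. NK and CD8 cells can make plenty of interferon-gamma. To explain the doubling alone, though, they would have to add as much as the entire control culture makes. Enrichment normally leaves these potent producers as only a small part of the remainder, while at least 180,000 CD4 cells, including memory-type cells that readily make interferon-gamma, are receiving CD3 and CD28 stimulation. CD4 cells are much the likelier source, although residual accessory cells could help relay the effect.

Next I wonder whether twice the cytokine means twice the release per cell. Over 72 hours, extra division or recruitment of more responders could contribute without altering percentage viability. That limits what I can say about mechanism, but the increase in total output would still be real.

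Flat IL-10 could also mean that it sits near the detection limit, since these mostly naive cells make little. Comparison with the unstimulated wells and standard curve will show that.

I'd conclude that, relative to mock-conditioned medium, the larval secretions roughly double interferon-gamma release by stimulated CD4+CD25− T-cell cultures, with no detectable change in IL-10 or viability. That is a shift towards Th1-type output under these conditions. Intracellular staining with CD4 gating and absolute counts would be needed only to go further and claim more production per cell, while a claim of direct action would call for highly purified cells.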